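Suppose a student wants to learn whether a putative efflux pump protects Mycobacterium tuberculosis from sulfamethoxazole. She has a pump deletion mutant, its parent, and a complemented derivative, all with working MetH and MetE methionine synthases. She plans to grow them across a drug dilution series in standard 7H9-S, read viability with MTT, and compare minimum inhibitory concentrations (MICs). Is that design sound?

The natural first move is to divide the parent's MIC by the mutant's in a single medium. Following how those numbers arise shows whether that is enough.

1. Each well starts with 10,000 cells and a known drug concentration. After seven days at 37°C, metabolically active cells reduce MTT to a colored product. Provided the drug-free wells grow, the MIC is the lowest concentration that holds this signal below a preset cutoff.

2. That concentration belongs to a strain in a particular medium. It can mislead when the medium lacks a nutrient that affects the drug's target pathway.

3. For sulfamethoxazole, vitamin B12 is such a nutrient when M. tuberculosis has defective MetH. The vitamin sharply increases susceptibility, so leaving it out can hide a weakness that emerges inside macrophages. Defective or unknown MetH therefore calls for MICs without B12, with B12, and with B12 plus methionine, together with an intact control.

4. This sensitization requires the MetH defect. All three of the student's strains have working MetH, so the reason for those extra conditions is absent.

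5. With medium, inoculum, and incubation held constant, the intended difference among her cultures is the pump. Its effect is estimated by R = parent MIC / mutant MIC. In a twofold series, log2(R) is the number of dilution steps between the endpoints.

6. A single step is within ordinary assay variation, so she should repeat the assay with independent cultures and look for a consistent, larger gap.

7. An unrelated mutation could also produce a gap. If complementation returns the MIC to about the parental value, the difference can be attributed to loss of the pump.

The design is sound, and she should run it in standard 7H9-S as planned.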